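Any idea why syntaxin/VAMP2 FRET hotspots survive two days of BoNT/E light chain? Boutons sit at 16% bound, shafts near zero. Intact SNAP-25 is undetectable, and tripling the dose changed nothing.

That's the expected pattern, because syntaxin and VAMP2 can stay associated in boutons without intact SNAP-25. Blocking exocytosis lets post-fusion cis complexes clear, which empties the shafts, while the bouton-specific signal remains. Your cleavage looks complete, so more toxin won't help. Since "bound" only means that a donor has an acceptor nearby, I'd consider these causes, in order:

1. Most likely, they form binary trans complexes at the active zone that can't drive fusion, though tethering could contribute. With N-terminal tags, your 16% should roughly match untreated bouton minus shaft at the same acceptor level, or run several points higher. BoNT/E removes only the last 26 residues of SNAP-25, so the remainder can still associate with syntaxin. SNAP-25 knockdown on top of toxin tests whether the fragment matters.

2. The probes may be crowded, since VAMP2 concentrates in boutons. A syntaxin/syntaxin pair should show negligible binding. If it doesn't, use a weaker promoter or less DNA. A rise with acceptor brightness won't prove crowding, as real binding rises too.

3. Another SNARE may substitute, such as SNAP-23 or SNAP-29. Knock these down if release persists.

4. The fit may be mistaking autofluorescence or acceptor bleed-through for a fast component. Donor-only and acceptor-only boutons will reveal this. Tighten the emission filter if needed, and compare boutons and shafts at similar photon counts, since dim shafts can give unreliable zeros.

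Preassembled complexes do resist cleavage, but they are a less likely explanation after two days, provided your intact SNAP-25 assay was a blot of boiled samples. Unboiled complexes run high, and staining can miss buried epitopes.

The quickest discriminating experiment is to image toxin-treated neurons with donor only, your normal pair, and an assembly-defective VAMP2 acceptor that still reaches vesicles, at matched brightness. If the mutant also gives about 16% and donor only gives none, it's crowding, tethering or membrane anchor association. If it drops, you have SNARE motif interactions.

Confirm that evoked release is blocked, and don't treat the 16% as either a zero baseline or release readiness. Subtracting it from untreated boutons would leave mostly cis signal. To estimate trans complexes, subtract the adjacent shaft from each untreated bouton.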